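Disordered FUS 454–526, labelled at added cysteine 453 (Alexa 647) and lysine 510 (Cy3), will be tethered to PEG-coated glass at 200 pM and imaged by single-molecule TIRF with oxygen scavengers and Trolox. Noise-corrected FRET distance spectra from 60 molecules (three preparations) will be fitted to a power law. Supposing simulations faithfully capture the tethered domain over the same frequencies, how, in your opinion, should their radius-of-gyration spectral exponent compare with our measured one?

FRET reports the separation of two points on a chain, whereas the radius of gyration summarises the positions of all its residues. A disordered chain of this length reconfigures in roughly tens to hundreds of nanoseconds, while a TIRF camera integrates over milliseconds or longer. Each frame therefore averages over a vast number of conformations, and any power law left after noise correction reflects slow changes in that average, such as exchange between compact and expanded states. The exponent describes how those fluctuations are shared among timescales.

One might wonder whether placing Cy3 at residue 510, 16 residues short of the end, makes the pair a poor reporter of the whole chain. To change the exponent, the unmonitored tail would need slow motions of its own, with different scaling and enough amplitude to dominate the radius of gyration while barely affecting the dye separation. That is unlikely here. The dyes span 57 residues, nearly four fifths of the chain, and a short flexible tail relaxes far faster than one frame. If it makes long-lived contacts with the rest of the domain, those will generally alter the labelled segment too. Fast internal modes do contribute differently to a pair distance and to the radius of gyration, but they lie orders of magnitude above the camera's frequency range.

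Within the measured band, both quantities should follow the same slow expansion and compaction, approximately in proportion. A proportionality factor shifts a spectrum vertically on a log–log plot and leaves its slope unchanged.

Given faithful simulations over the same frequencies, I would expect their radius-of-gyration exponent to match your measured one within uncertainty, although the amplitudes will differ. Fit both over an identical frequency window, and use the variation among molecules and across your three preparations to judge the agreement.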